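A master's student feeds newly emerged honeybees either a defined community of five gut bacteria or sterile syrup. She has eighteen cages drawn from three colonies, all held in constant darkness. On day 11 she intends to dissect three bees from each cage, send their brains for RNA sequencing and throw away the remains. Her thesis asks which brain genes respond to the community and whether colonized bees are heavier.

**Why could her comparison mislead her, although age is identical?**

Caged workers mature at different rates, and by day 8 some resemble foragers while others resemble nurses. State can be associated with an order of magnitude more brain genes than microbiota is. If her controls happen to include extra forager-like bees, they will be lighter and transcriptionally different, and she may credit the bacteria. Imbalance could equally conceal a true response.

**What must she measure before deciding which brains to send?**

She needs each bee's cuticular hydrocarbons, which are on the remains she meant to discard. She should randomly oversample every cage and catch references from the parent colonies: pollen-filled nurses and homecoming pollen foragers. After recording body and gut weights, she rates hypopharyngeal glands blind during dissection, from 1 for degenerated to 5 for fully developed. Brains and gutted bodies go to −80°C, the bodies neither rinsed nor homogenized.

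Each body gets ten minutes in hexane. Extracts are concentrated to about 100 µL for gas chromatography–mass spectrometry, with treatments spread evenly over runs. She excludes failed extractions, non-hydrocarbons, compounds never reaching 0.1%, and those detected in under half the samples of each treatment. Peak areas become fractions of total hydrocarbon area, which she clusters by Ward's criterion on Euclidean distances. The references name the clusters. She checks for separation in a Bray–Curtis ordination and for lower average weights and gland ratings among forager-like bees, allowing intermediates where evident.

**How should those labels guide selection and analysis?**

She tabulates them by cage and treatment, then tests state ~ treatment on the whole random sample, using a binomial model with cage nested in colony as random effects. If colonization alters state, she selects randomly and reports both adjusted and unadjusted effects, since adjustment removes some real response. Otherwise, her preset rule balances states, or keeps only the majority state if the other is rare. Finally, she fits expression ~ treatment + state + batch with those random effects and runs a hypergeometric test for excess overlap between treatment and state genes.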